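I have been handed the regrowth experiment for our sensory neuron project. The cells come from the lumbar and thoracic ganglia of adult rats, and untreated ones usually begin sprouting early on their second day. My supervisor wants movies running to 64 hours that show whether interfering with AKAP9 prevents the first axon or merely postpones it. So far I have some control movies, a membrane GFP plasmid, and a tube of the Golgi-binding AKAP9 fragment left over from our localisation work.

To distinguish a delay from a lasting block, I need neurons that are still healthy at the end. That rules out the tube in the freezer. The fragment is tolerated for short assays but costs too much viability over days, perhaps because it builds up on the Golgi. A cell on its way to dying would look permanently blocked, and a surviving weak expresser could look merely delayed.

I will use CRISPR knockout instead. My worry would be the wait for old protein to disappear, but delivery before plating is fast enough here to lower AKAP9 by 48 hours and hold back initiation through 64.

On dissection day, I will allow one rat, or about a million cells, per nucleofection. Each reaction gets membrane GFP and the BFP-marked Cas9 plasmid at 0.5–1 µg apiece, within a 2 µg total, followed by fresh medium at two hours. I want two independent AKAP9 guides and a non-targeting one. Neighbours with GFP alone will serve as an extra reference.

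The support for protein loss is slim, so I will stain parallel dishes for AKAP9 and GM130 at 48 hours, without presuming it has gone at 24. I will also run GM130/γ-tubulin proximity ligation, fixing controls at the same moment because γ-tubulin visits the Golgi only transiently.

Filming will cover 24–64 hours, with one 20–50 ms exposure every 10–20 minutes. With the files coded, I will mark each first sustained axon. My measure for each animal is the number initiating divided by the number viable and axonless at the outset, with deaths and pre-existing axons tallied apart. Survival must match the controls before I interpret it.

Knockout cannot single out the Golgi pool, so I will add fragment staining at 24 hours and brief EB3 imaging near 36, checking cell health at both. I will make no claim about elongation of established axons.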